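Taken at face value, some fits suggest that microbes change their preference among oxygen isotopes when the surrounding water is more heavily labelled. Yet that preference should be constant. The model probably misses some oxygen exchange between nitrite and water, and the fitted preference drifts to cover it.

Fits of pollutant uptake by plastics can likewise put materials in the wrong order. A single exponential pinned at zero converts an early burst into an inflated rate, by a different amount for each material. When a rigid assumption distorts samples unequally, comparison does not cancel the error.

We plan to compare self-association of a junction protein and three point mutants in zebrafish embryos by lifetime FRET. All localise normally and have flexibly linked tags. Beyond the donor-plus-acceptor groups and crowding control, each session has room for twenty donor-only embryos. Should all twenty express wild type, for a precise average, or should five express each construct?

The first design imposes one value on four samples, leaving their differences to surface elsewhere. Its reference acts like the pinned intercept, and efficiency like the rate. Mutants with longer true baselines would seem to associate less, and those with shorter ones more, however precise the wild-type average.

Choose the second design. In a receptor, even a remote mutation that spares function can bring an unexplained baseline shift rivalling FRET itself. Whether this protein behaves so is what those embryos should reveal. Measure every group at junctions with the same settings, and calculate E = 1 − τDA/τD using each construct's own amplitude-weighted lifetimes.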